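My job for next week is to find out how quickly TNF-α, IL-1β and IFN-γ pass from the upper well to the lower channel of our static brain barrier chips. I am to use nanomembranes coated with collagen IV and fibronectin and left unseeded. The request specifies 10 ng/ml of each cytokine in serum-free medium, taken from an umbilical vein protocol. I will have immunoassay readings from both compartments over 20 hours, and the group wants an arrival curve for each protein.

I'll think about the concentration first. A borrowed dose like this matters when iPSC-derived brain endothelium is growing on these chips without serum. In the one line for which the pattern is established, some barriers leak after a night at 10 pg/ml each, most are disrupted at 25, and cells are lost at 50 to 100. If I were stimulating that layer, I would titrate and check its coverage and permeability before believing anything else.

My chips are unseeded, though. Nothing on them can be activated or injured, and my question concerns proteins moving through a coated membrane. The dose only has to suit the immunoassay. A generous amount helps, because early samples from below may contain only a small fraction of what I load.

That leaves me with an ordinary transport measurement.

1. I'll coat all the chips alike and check for broken membranes and trapped bubbles.
2. I'll make one batch of the mixture and save some to measure the true starting concentration.
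3. I'll fill the lower channels with plain medium and load the upper wells, taking care not to push liquid through the membrane. The chips will stay humidified at culture temperature.
4. I'll use separate replicate chips for each time point, so that sampling doesn't disturb later readings.
5. I'll read both compartments against standards prepared in the same medium, diluting samples into the assay's range.
6. I'll multiply concentration by volume and compare the total recovered with the amount loaded, to see whether much protein has gone missing.
7. I'll plot the lower concentration as a fraction of the starting concentration against time for each cytokine.

The curves will describe the coated device alone, and I'll label them accordingly. I have no reason to add a low-dose pilot, so I'm going ahead at 10 ng/ml each, as requested.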